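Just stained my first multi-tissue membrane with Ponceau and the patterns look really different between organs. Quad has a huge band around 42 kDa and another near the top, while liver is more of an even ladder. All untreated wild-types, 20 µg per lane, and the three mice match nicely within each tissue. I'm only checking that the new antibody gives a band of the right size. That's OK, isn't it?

Yes, that's just how those tissues should look. The big quad bands are almost certainly actin at 42 kDa and myosin heavy chain at about 220 kDa, while liver spreads its protein across many more species. Matching patterns among your three mice suggest consistent preparation and loading, so carry on.

1. Photograph the Ponceau and mark the ladder.
2. Wash in TBST until the red clears, then block for an hour.
3. Probe at the datasheet dilution, typically overnight at 4°C.

If your target runs near 42 kDa, all that actin can distort or slightly shift its band in quad, so judge the size from the other tissues too.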